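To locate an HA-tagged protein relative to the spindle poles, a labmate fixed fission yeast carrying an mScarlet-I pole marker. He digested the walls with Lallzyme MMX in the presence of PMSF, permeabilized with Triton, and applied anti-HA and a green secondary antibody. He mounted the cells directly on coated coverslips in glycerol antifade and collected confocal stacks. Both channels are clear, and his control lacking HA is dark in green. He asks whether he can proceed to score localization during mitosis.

He can proceed with the preparation he has. Combining Lallzyme with PMSF becomes a concern when yeast must swell inside a gel after very light proteinase K digestion, around 3 U/ml. In that setting, limited evidence suggests that the wall enzyme's own protease helps release the fixed protein network. One then leaves it uninhibited and preserves fluorescence by avoiding early detergent and putting 0.05% glutathione in the gel.

These cells went straight onto coverslips at their original size. Nothing needs to be pulled apart, so there is no homogenization for PMSF to undermine. Limiting proteolysis is a sensible way to preserve the epitope, and Triton lets the antibodies enter. With no polymerization taking place, glutathione would have no gel radicals to remove.

The ordinary workflow is appropriate.

1. Keep fixation, wall digestion with PMSF, permeabilization and staining the same for every culture, so that preparations remain comparable.
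2. Inspect transmitted-light images and exclude torn or collapsed cells by criteria chosen before scoring.
3. Image singly labeled samples to check for bleed-through, and use multicolor beads to check channel alignment.
4. Acquire complete stacks at constant settings without saturating the poles. Use the strain lacking HA to establish the background threshold.
5. Select mitotic cells using the pole marker alone, so that the antibody pattern cannot influence which cells are included.
6. Measure green intensity in a region of fixed size at each pole, subtract nearby background, and record whether the result exceeds the threshold.
7. Repeat with independent cultures, and report the fraction of positive poles for each culture.

His conclusion should respect confocal resolution, since overlapping spots place the protein near a pole without demonstrating binding. Within that ordinary limit, the existing slides are suitable for the question, and he has no reason to remake them.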